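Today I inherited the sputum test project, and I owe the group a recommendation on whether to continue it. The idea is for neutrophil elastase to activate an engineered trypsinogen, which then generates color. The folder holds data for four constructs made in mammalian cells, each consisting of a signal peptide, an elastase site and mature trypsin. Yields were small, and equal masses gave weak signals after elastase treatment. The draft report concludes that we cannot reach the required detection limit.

That detection limit depends on how much activatable zymogen was in each well, and equal mass does not tell me that. All four constructs lost trypsinogen's acidic, enterokinase-cleavable propeptide when the new site went in. Losing it can depress expression and cost something like three quarters of the activity. With yield and activity both low, I should suspect the shared scaffold before condemning the project.

First I will rebuild each as signal peptide, complete native propeptide, elastase site and mature trypsin, with the tag at the C-terminus. Elastase has to cut precisely at the mature N-terminus, which will also remove the propeptide.

I will express the originals alongside these and keep yield and activity per milligram in separate columns. I cannot simply multiply the old signals by a correction factor. The evidence for this design is limited to a different activator, and better folding or site presentation are only possible explanations.

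Next I need time courses with and without elastase, running through a day, to find the plateau. I won't assume the weak signals came from self-digestion, since trypsin in 1 mM calcium can stay active for weeks. At the chosen time I will fit substrate curves, check that Km is similar, and calculate the window as activated Vmax divided by untreated Vmax. An immunoblot will show whether the propeptide leaves, and N-terminal sequencing will show where the cut falls.

Then I have to consider sputum itself. I will test its other proteases, since an upstream cut might also activate the reporter, and spike in elastase to look for inhibition. Any sample containing enterokinase is unsuitable.

Only then will I titrate elastase against the best construct and estimate a detection limit. For now, I will recommend postponing the decision until the paired constructs have been measured.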